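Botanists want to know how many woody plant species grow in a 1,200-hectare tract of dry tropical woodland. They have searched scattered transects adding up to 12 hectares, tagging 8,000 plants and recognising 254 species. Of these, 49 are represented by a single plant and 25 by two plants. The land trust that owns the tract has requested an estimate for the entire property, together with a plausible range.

**1. How is the total estimated?**

Begin by checking for logseries abundances. Singletons are about twice as numerous as doubletons, as they should be, but confirm the whole distribution with a chi-squared test.

With s = 254 and n = 8,000, solve s = α ln(1 + n/α) numerically to get α ≈ 50. The areas are a = 12 and A = 1,200, so ω = aα/n = 0.075 hectares. Then S = α ln(1 + A/ω) ≈ 484 species.

**2. A student proposes a standard error of √(α ln 2) ≈ 5.9. What should it be?**

The student has used the ceiling of Fisher's variance for a species count. That value would be the same whether the botanists had searched 12 hectares or 600. When 1% has been searched, it typically needs to be three to five times larger, even under a perfect logseries.

Work from the observations. The number unseen is U = S − s = 230, while x = a/(a + ω) = 0.994 and X = A/(A + ω) ≈ 1.000. Therefore:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x) ≈ 230 + 258 = 488.

The first term covers chance in the number unseen, and the second covers parameter uncertainty. The standard error is about 22. Multiplying by 1.96 gives 484 ± 43, where the student would have claimed ± 12.

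**3. How can the range be checked, and what does it omit?**

The detection probability is p = ln(1 + a/ω)/ln(1 + A/ω) ≈ 0.525. Draw a species count from Binomial(484, p), assign each species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. Over many repeats, the spread of estimates should match the calculated standard error, and about 95% of intervals should contain 484. Nonparametric estimators cannot serve as the check because they give lower bounds.

The range omits clumping and model error. Lognormal abundances can inflate the estimate by half or more, and geometric ones can double it. Field support extends only to twice the sampled area, so tell the trust that the answer depends on the logseries holding across the property.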